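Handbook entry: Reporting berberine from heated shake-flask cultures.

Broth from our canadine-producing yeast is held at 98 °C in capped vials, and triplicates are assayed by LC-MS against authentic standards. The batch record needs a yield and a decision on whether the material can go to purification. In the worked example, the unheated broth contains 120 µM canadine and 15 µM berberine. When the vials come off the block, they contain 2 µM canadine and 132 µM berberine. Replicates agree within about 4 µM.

This batch can be reported and purified in the ordinary way. The steps below show how to reach that decision.

1. Confirm that the standards bracket the readings. The most berberine expected here is 120 + 15 = 135 µM, so the curve should reach at least that far to avoid extrapolation.

2. Calculate consumption as 1 − S/S0, where S0 and S are canadine before and after heating. This gives 1 − 2/120, or about 98%, and tells you how much starting material has reacted.

3. Calculate net yield as (P − P0)/S0, where P0 and P are berberine before and after heating. This gives (132 − 15)/120, also about 98%. The subtraction keeps berberine made during growth from being credited to the heat.

4. Compare the amounts. Canadine fell by 118 µM and berberine rose by 117 µM, leaving 1 µM unaccounted for. The comparison matters because canadine loses its signal at the first step of a four-electron oxidation. When much more canadine has disappeared than berberine has formed, the difference is probably held in partly oxidized forms, and heating for about 36 hours can recover much of it. Here the difference is smaller than replicate error, so no meaningful share of the canadine is waiting in those forms.

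5. End the heating and release the batch. With the balance closed and almost no canadine left, another day on the block or an extended time course has nothing measurable to recover from it.

6. Enter all four concentrations, the heating time, the vial type and the fill volume in the record, so that others can repeat the conditions and check the arithmetic. The yield in this example is unusually high and should not serve as a target. Each new batch is judged on its own readings.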